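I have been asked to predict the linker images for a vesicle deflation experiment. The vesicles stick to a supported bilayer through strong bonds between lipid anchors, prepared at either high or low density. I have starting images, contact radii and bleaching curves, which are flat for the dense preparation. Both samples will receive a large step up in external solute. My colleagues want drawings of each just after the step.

My first impulse is to leave the dense patch uniformly bright, with bonds snapping in place. But flat bleaching curves describe unloaded bonds. A water blister stretches them, supplying a much stronger sideways drive than diffusion. I should therefore draw dark, linker-free holes in both samples.

I first need the pressure jump ΔΠ to exceed roughly c√(k·kBT), using bond density, stiffness and thermal energy respectively. Then I will expand each patch by about its hole area, keeping the background even and rimless.

Fractional penetration goes as √(D/(RKΔΠ)), for gap solute diffusivity D, patch radius R and water permeability K. Size and spacing go as √(αz/K), for Darcy mobility α and gap height z. Crowding reduces D and α, so the dense sample gets small peripheral holes and the sparse one gets larger, widespread holes. These are qualitative guides to early frames.

Since evidence for intact displacement is limited, I will request both lipid and linker movies. Holes should match domes, and total background-subtracted linker signal should hold steady after bleaching correction.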